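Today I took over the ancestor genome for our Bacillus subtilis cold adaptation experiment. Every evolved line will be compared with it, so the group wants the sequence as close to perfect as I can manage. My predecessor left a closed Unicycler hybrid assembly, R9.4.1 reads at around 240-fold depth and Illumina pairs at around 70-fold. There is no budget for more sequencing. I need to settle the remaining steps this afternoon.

My instinct is to keep noisy reads away from an assembly that probably has under a hundred errors. But where would those errors be? Plausibly many are in the rRNA operons and other repeats, where Illumina reads cannot tell the copies apart. More short-read rounds would leave dozens untouched.

Medaka can reach such places, at the cost of maybe a couple of thousand new mistakes. Those will be mainly homopolymer slips, which short reads handle well. I would be swapping a few hard problems for many easy ones and should come out with only several errors. The count halfway through therefore tells me little.

First I will plot Illumina depth, since thin patches would let the slips through. If it is even, I will run one pass of medaka with the model for the recorded basecaller, followed by four passes of NextPolish with the pairs. Racon beforehand buys almost nothing, so I will omit it.

I do not know that Bacillus behaves this way. I will make a NextPolish-only version too and read both pileups wherever the final sequences conflict.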